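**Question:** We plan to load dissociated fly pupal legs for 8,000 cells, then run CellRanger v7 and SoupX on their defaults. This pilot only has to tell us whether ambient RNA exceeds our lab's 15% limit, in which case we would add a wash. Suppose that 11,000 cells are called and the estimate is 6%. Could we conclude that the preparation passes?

**Best answer:** You would have more cells on paper than you loaded for, and you would be estimating background from all of them. When things made mostly of background are counted as samples, the whole set can look dirtier than it is. That is probably why surplus low-UMI barcodes from CellRanger can raise a SoupX estimate severalfold, leading to real expression being subtracted.

For that to mislead you, though, it would have to carry the estimate across your limit. The error runs upward, and 6% is already below 15%. If your extra 3,000 barcodes are inflating the figure, as they may be, removing them would only give you a more comfortable pass.

So yes, record the pilot as passing on the default analysis, and leave out the extra wash.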